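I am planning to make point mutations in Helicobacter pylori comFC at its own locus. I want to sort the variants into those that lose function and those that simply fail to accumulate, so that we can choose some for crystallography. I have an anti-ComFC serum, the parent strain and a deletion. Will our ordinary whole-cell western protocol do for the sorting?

If your protocol includes boiling, take that out. Native H. pylori ComFC loses its blot signal on boiling, whereas unboiled extract gives a weak, specific band. You could end up rejecting well-expressed variants, or a perfectly usable serum.

This is established with one antibody, so check yours before screening. Put parent and deletion extracts in SDS sample buffer, boil half of each, and run equal amounts together. Look for a band present only in the parent, even at an unexpected size. Return to boiling only if that band is at least as strong after heating. If it appears under neither condition, estimate your detection limit by adding folded, purified ComFC to unboiled extract before classifying anything.

For the screen, keep lysates on ice with protease inhibitors and load soon after adding buffer, since degradation in the tube could mimic poor accumulation. Include parent and deletion lanes on every gel. Start with unboiled samples, and shortlist the inactive variants whose bands are comparable to the parent's.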